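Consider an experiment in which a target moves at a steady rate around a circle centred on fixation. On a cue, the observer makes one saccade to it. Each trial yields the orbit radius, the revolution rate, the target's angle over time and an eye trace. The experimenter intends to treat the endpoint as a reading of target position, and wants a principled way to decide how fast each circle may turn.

Derive the speed limit from how much of the required distance the saccade must cover. The attentional tracking limit, about 2 rev/s, cannot supply it, because saccades become short at far lower rates.

Every point on the orbit lies R degrees from fixation, so an accurate saccade has amplitude R. Define gain as amplitude/R. The endpoint then lies R(1 − gain) inside the circle. This error seems to involve saccade programming and should not be equated with perceived position.

In one revolution the target travels 2πR degrees, so at f rev/s its speed is v = 2πRf. The link to gain is empirical:

gain ≈ 0.39 + 0.56 exp(−0.010v).

Requiring gain of at least g means exp(−0.010v) ≥ (g − 0.39)/0.56. Taking logarithms gives

v_max = −100 ln[(g − 0.39)/0.56], and hence f_max = v_max/(2πR).

The curve has no sharp threshold, so g reflects the measurement's needs. Values of 0.90, 0.85 and 0.80 yield about 9, 20 and 31°/s. Doubling the radius halves the permitted rate, and the largest circle governs any common rate.

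The curve is only a starting estimate for radii of 4–12°, and its dependence on linear speed alone is unsettled. Verify it with stationary targets and speeds above and below each ceiling. Blank the target at saccade onset so that visible errors drive less adaptation, and retain short saccades, since excluding them inflates gain. Refit with observer random effects, test an added radius term, and recalculate the ceilings.

Affected saccades are also sluggish. Alongside each observer's gain, therefore, check whether moving-target trials fall beneath peak velocity = a√amplitude, fitted to stationary trials.

Finally, gain says nothing about direction, which needs separate analysis. At 12° and up to 0.5 rev/s, aim trails the target's position at saccade onset by about 80 ms, or 360f × 0.080 degrees. Beyond that, lag depends strongly on the observer. Fixed scatter and a rate-dependent term combine into a standard deviation near √[6.5² + (360f × 0.087)²] degrees.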